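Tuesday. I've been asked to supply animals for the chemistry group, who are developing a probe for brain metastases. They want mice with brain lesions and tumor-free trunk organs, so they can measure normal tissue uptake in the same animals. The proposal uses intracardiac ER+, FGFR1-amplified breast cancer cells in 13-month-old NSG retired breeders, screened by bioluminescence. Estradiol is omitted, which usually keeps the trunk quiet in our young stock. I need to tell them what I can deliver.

I should recommend separate, uninjected mice of the same age for normal uptake, and assume that most or all injected animals will develop tumors outside the brain. Our quiet trunks come from young hosts. At 13 months, the same cells may grow in both body and brain with no added estradiol, and probe bound to those metastases would be mistaken for uptake by healthy organs.

Could I rescue the original idea by removing the ovaries? Probably not, because growth in aged hosts can continue much the same afterward. Some estrogen is still made elsewhere, so I wouldn't call such growth fully hormone-independent, but the organs would be unsuitable as controls either way.

I'll track head and trunk separately against a tumor-free mouse, set humane limits for systemic burden, and inspect each collected organ ex vivo. The chemists should know that some mice may reach those limits before their brain lesions are usable.

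This behavior is documented for very few lines, so I'll pilot ours in a few retired breeders before promising numbers.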